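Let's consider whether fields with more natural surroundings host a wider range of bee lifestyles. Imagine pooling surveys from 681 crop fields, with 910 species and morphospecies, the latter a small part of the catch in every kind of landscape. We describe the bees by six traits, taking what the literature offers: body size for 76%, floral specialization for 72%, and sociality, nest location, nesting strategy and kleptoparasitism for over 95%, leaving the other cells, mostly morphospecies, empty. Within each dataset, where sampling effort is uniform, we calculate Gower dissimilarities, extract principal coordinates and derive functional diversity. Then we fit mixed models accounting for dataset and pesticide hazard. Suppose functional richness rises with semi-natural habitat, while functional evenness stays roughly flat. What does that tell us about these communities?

Following a bee from field to index, the clearest loss of information comes at the trait table. Gower dissimilarity uses only the traits known for both species, so missing size or specialization can shift a bee's coordinates. Even a rare morphospecies could then stretch functional richness, which depends on the outermost points. But four traits are nearly complete, and morphospecies are scarce in every landscape. To create your trend, misplaced species would have to land at the extremes preferentially in greener fields, across datasets. Some noise is much likelier, and rerunning with the four well-covered traits would check this cheaply.

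Next, coordinates become a volume, leaving abundance behind. That volume tends to grow as species are added. With uniform effort within datasets, this still represents a wider range of bees encountered, although claiming more variety than species number predicts would require a richness-matched null model.

I would read the result as showing that fields with more semi-natural surroundings host a wider range of bee lifestyles, after accounting for dataset and pesticide hazard. Flat evenness means that bees are spread about as regularly through the occupied trait space as elsewhere. The additional lifestyles may be represented by few individuals, so common types could still dominate.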